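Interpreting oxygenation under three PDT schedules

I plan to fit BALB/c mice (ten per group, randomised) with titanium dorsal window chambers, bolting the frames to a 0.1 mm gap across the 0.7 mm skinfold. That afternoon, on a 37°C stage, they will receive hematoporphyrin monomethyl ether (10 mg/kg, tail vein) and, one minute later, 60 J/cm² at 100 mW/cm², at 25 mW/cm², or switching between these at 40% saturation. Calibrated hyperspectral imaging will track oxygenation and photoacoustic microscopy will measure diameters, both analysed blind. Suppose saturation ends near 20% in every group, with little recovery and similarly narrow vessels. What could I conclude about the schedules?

The first thing I would check is whether blood can reach the window. Its feeding and draining vessels pass between the frames, and a 0.1 mm gap squeezes a 0.7 mm fold to one seventh of its thickness. Veins close under modest pressure, so this would probably obstruct drainage and much of the arterial supply. Same-day surgery adds spasm and swelling, but those should be smaller effects, and waiting will not relieve the clamp.

Lower irradiance preserves oxygen by letting supply keep up with consumption. Without flow, every schedule would give low saturation and little recovery. The switching group might also start below 40% or never regain it, so it would not really alternate. PDT one minute after injection can itself shut vessels down, but your endpoints could not separate that from compression.

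You could therefore conclude nothing about the schedules' relative merits, including that they are equivalent. The likeliest explanation would be chamber-induced ischaemia. Use spacers that leave a gap of about the fold's thickness, allow two to three days of recovery, and confirm flowing vessels and stable saturation well above 40% before dosing. Include chamber-only and light-only mice imaged for the full 40 minutes of your longest exposure.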